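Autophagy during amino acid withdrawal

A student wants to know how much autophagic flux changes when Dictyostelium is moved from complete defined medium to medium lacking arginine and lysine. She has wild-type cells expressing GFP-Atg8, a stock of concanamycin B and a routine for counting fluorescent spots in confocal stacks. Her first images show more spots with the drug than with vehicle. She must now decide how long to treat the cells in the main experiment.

The usual choice is a time that gives strong accumulation in healthy wild-type cells. Its flaw is that inhibitors disturb other processes too, and the reporter can collect in aggregates or on other membranes. These spots inflate apparent flux, even when viability is good and accumulation is linear. A strain without autophagy reveals when they begin to appear.

1. Express the same reporter in a matched atg1 knockout. A mutant that retains substantial autophagy will not serve.
2. Give both strains drug or vehicle in both media. Image at 30, 60, 90 and 120 minutes, aiming for about 200 cells per group and time across three independent experiments. Track viability, because the knockout tolerates starvation poorly.
3. Check inhibition in parallel cells loaded overnight with FITC-dextran and TRITC-dextran. Neutralized compartments turn yellow.
4. For every strain, medium and time, calculate Δ, the mean spots per cell with drug minus the mean with vehicle.
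5. Place the minimum exposure where lysosomes are impaired and wild-type Δ is reproducibly positive. Place the maximum where knockout Δ departs from zero, or earlier if counts saturate or cells deteriorate. This maximum holds even when inhibition is incomplete.
6. Select one time within the limits for both media. Test that exact time, confirming that the confidence interval for knockout Δ excludes effects that would change the conclusion. If no time qualifies, change the dose or inhibitor.
7. Compare media using log2(drug mean/vehicle mean) for each experiment. Report Δ and both means as well, since a higher baseline shrinks the ratio.
8. Confirm the result with a different kind of block, such as an EDTA-free protease inhibitor cocktail, timed by the same procedure.

The resulting flux values are relative. The knockout also cannot show whether the drug itself induces genuine autophagy.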